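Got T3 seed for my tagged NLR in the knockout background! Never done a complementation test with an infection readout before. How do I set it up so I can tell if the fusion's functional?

Compare wild type, the knockout and two or three independent homozygous tagged lines, using a strain carrying the effector your NLR recognises. A functional fusion should bring bacterial growth back down to wild type levels.

Assuming Arabidopsis and Pseudomonas DC3000, grow six to eight plants per line for four to five weeks in short days, randomised and without selection. Syringe infiltrate three marked leaves each at OD600 0.0002 in 10 mM MgCl2. On days 0 and 3, grind leaf discs, pooled by plant, and spot tenfold dilutions out to one in a million on selective King's B. Count after about two days at 28°C.

Compare log CFU per square centimetre by ANOVA with Tukey's test, over three runs. Day 0 counts should match, and by day 3 the knockout should be clearly above wild type, often tenfold or more. Without that gap you can't score rescue. For RPS4 in Col-0, and possibly other TIR-type NLRs, backup resistance can hide it at 22°C, so try growing and infecting at 24°C. This may not hold in every lab, so first check that the knockout is susceptible and wild type still resistant.

Include an empty vector strain, which should grow equally in all lines. For a quick preview, infiltrate half leaves at OD600 0.1 and look for restored collapse within 24 hours.

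Check for full-length fusion by western blot, and be wary of stunted lines, since excess NLR can cause autoimmunity that mimics rescue. If the protein is present but doesn't rescue, try an untagged control and a smaller or repositioned tag. N-terminal tags often disrupt NLRs.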